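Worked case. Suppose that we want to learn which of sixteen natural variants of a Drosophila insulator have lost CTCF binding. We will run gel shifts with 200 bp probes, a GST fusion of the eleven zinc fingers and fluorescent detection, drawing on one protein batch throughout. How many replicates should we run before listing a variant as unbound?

Variation between preparations need not drive the number, because one batch serves every gel. More consequential is that each replicate tests only part of the protein. A part deprived of its surroundings can lose contacts or fold badly, and will then fail reproducibly. A shortened enzyme can be inactive when mixed with its partner yet active when the two are made together, probably because the partner prevents aggregation.

Here the fingers lack the rest of CTCF, which may help them grip or fold. Three concordant blanks could therefore put a functional variant on the list of losses.

Change the protein before counting replicates. Drosophila CTCF's fingers can miss genuine sites, so their negatives are inconclusive however often repeated. Make full-length GST-CTCF in E. coli, confirm that it is intact (about 120 kDa), and start at 0.2 µg per reaction, with GST-only and unrelated-probe controls. Ordinary duplicates or triplicates are then reasonable. List a variant as unbound only if it stays unshifted across a full-length titration that shifts a known site.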